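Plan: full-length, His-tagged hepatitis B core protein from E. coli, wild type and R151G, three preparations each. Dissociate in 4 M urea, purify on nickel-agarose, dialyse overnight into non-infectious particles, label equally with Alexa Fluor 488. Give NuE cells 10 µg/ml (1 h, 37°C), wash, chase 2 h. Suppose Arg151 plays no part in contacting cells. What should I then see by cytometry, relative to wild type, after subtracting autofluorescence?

Let's ask what else differs between our two samples, since the cytometer reports only dye per cell. If R151G assembled poorly, equal protein would mean fewer intact particles, and we could mistake that for weaker binding. But the shell is built by roughly the first 140 residues, with a linker running to 149. Arg151 lies beyond that, in the flexible arginine-rich tail, and core protein assembles even with the whole tail deleted. A substantial assembly defect is therefore unlikely, and losses from urea treatment and dialysis should be similar for both proteins.

Could the lost charge alter the bound bacterial RNA, and so change how the tails are exposed? We are removing one of about sixteen tail arginines, so any shift should be modest and probably within the spread between preparations. We also leave the lysines and cysteines available for labelling unchanged, so equal labelling should give comparable brightness. Surface-bound and internalised particles both contribute signal, but they do so for both proteins.

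If Arg151 plays no part in contacting cells, we should see largely overlapping histograms, with R151G at about 100% of wild-type fluorescence after subtracting autofluorescence, within preparation-to-preparation scatter.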